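Ranking commercial pectins by lyase activity can give the wrong methylation preference. Among the pectin-degrading lyases of one Paenibacillus strain, most work faster on products of lower molecular weight. Methylation is the strongest predictor overall, but size can outrank it. Between differently methylated pectins, a pectate lyase's Km can differ more than tenfold while Vmax differs less than twofold. Under Michaelis-Menten kinetics, rate ratios approach the Vmax ratio as substrate increases, so a fivefold preference at 0.1 mg/mL can vanish at 2 mg/mL. Be alert whenever a preference rests on a few separate products or one concentration.

1. Measure each pectin's methylation, size distribution, galacturonic acid content and acetylation. A product can be both mislabeled and fragmented. Shorter chains are the likely reason smaller pectins react faster, although products could instead differ in how their methyl groups are arranged.

2. Check your enzyme by sonicating a portion of one methylated pectin and confirming that its size fell while its methylation did not. Assay it beside the intact pectin and polygalacturonic acid at 0.1 and 2 mg/mL. Look for a rate that changes with shortening, or a preference that changes with concentration.

3. Separate size from methylation. One workable method is to assay about fifteen pectins, excluding rhamnogalacturonans, at 0.5 mg/mL in 50 mM Tris, pH 8.0, with 1 mM calcium chloride. Regress activity on standardized molecular weight, methylation, methylation squared, galacturonic acid content and acetylation. Confirm that size and methylation are not strongly correlated, and refit without each pectin in turn.

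4. If you have only a few pectins and the check shows that size matters, first try comparing those of similar size. This shortcut is unproven and leaves differences in galacturonic acid content, which also predicts activity.

5. Measure rate curves. A workable start is three high-molecular-weight pectins near 0, 55 and 80% methylation, from 0.01 to 2 mg/mL. Compare Km and Vmax/Km. This range often falls short of saturation, especially for pectate lyases on highly methylated pectin. Vmax is then unreliable, so report only Vmax/Km. High substrate concentrations inhibit some pectate lyases, so inspect curves before trusting fits.

Neither pattern is universal. Some lyases show no detectable size effect, and this strain's pectin lyase gains Vmax with methylation, so its preference for methylated pectin persists at high concentration. With other organisms, pectin lots or buffers, run the check before assuming that either effect is present or absent. Claim a methylation preference when it survives accounting for size and agrees with the rate curves, and state the concentrations where it holds. Otherwise, report only which product reacted faster at which concentration.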